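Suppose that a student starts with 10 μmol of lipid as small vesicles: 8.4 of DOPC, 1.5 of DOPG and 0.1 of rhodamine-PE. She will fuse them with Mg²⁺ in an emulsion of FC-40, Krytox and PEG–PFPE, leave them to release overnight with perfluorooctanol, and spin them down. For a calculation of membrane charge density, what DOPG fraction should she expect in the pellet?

The usual answer, 15%, assumes equal retention, but here DOPC and dye are retained about a third as well as DOPG.

Each recovered amount is proportional to its starting fraction xᵢ times its relative retention rᵢ, so finished fractions are xᵢrᵢ/Σ(xⱼrⱼ). For DOPG, that gives 15/(15 + 85/3), or roughly 35%.

She can measure r by LC-MS/MS with internal standards, dividing final by initial standardized signals and normalizing to DOPG. Inverting for targets tᵢ gives xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). Since this assumes constant retention, she should pilot that recipe and remeasure composition, size and yield.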